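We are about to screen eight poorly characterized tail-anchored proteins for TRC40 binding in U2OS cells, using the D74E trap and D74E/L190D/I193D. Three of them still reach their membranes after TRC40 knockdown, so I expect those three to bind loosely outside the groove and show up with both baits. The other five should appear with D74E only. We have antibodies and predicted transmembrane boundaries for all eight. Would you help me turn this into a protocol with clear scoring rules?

Base your predictions on the transmembrane residues. Knockdown shows whether a protein can do without TRC40, which tells you little about how TRC40 grips it. Sec61β reaches the ER without the pathway and still needs the groove to be trapped. Your three could all vanish with the mutant.

Begin by searching the middle of each anchor for histidine. Those candidates are the likely holdouts, because the aspartate mutant keeps or enriches golgins with this feature, perhaps through its new negative patch. Whether lysine or arginine acts similarly is unknown. As a separate guide, a Kyte–Doolittle average around 2.05 or above makes trapping more likely, with exceptions either way.

Then expand to five transfections: empty vector, wild type, D74E, D74E/L190D/I193D and D74E/L190K/I193K. Without the last, you could mistake altered groove selectivity for binding elsewhere. Open the cells without detergent, ultracentrifuge, and immunoprecipitate from the supernatant, omitting crosslinker.

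Calculate R = (client/bait for the mutant) ÷ (client/bait for D74E). Use your antibodies even if you also run mass spectrometry, where real differences can be marginal. Score each trapped protein as follows.

- An aspartate R well below one supports standard groove binding.
- An aspartate R near or above one, with a low lysine R, points to groove binding that is sensitive to charge.
- An R near or above one for both points to a different mode, which might be chaperoning.

Follow up by microscopy. A trapped protein should spread through the cell, and its removal by digitonin identifies that pool as cytosolic. See whether each mutant restores its normal location.

Finally, repeat your knockdown with WRB depleted too, and quantify protein levels. Stable levels despite trapping suggest redundancy. Reduced levels without trapping may reflect secondary effects or too little precursor to detect.

The histidine rule comes from a handful of related golgins with overexpressed bait, and its mechanism is unproven, so swap out that residue in any holdout. Remember also that a pull-down alone cannot establish a targeting intermediate.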